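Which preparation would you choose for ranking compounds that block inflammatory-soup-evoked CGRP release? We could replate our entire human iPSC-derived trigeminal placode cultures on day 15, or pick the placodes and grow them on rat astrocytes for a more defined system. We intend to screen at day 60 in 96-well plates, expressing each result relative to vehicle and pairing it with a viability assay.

Most people would fear that toxic compounds will pass for inhibitors, but your viability assay covers that.

The real difference is that one option exchanges the cells' native neighbours for substitutes. Where surrounding cells help to shape identity, a substitute may reproduce only part of their influence, leaving the right marker without the right behaviour.

That is what happens here. Picked placodes lose CGRP, probably because the flat cells around them provide an unidentified fate signal. Rat astrocytes bring back CGRP expression and basal secretion, but they don't restore the response to soup. Your wells would stain convincingly while offering no evoked release to inhibit, and you could discard good compounds.

Choose the entire culture, since retaining the flat cells gives neurons that do respond. Lift it all with Accutase, dissociate gently, and seed on Matrigel at 200,000 total cells/cm². That is 64,000 per 0.32 cm² well, although the conversion is an extrapolation, so pilot densities on either side. Include 2 µM forskolin in the medium, and hold it equal across conditions because it stimulates release itself.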